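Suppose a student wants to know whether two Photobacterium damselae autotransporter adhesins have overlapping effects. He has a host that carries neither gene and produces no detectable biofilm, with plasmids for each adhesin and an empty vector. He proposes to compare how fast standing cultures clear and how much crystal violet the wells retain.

**1. If all three strains look alike, are both proteins without effect?**

That does not follow. There is a strain of this species in which each of two adhesins delays the break-up of centrifuged pellets, with no visible change in settling or staining. His design would miss that shared effect.

**2. What should he add?**

He should adjust late-exponential cultures to OD600 0.5 in medium and pellet 5 mL in 15 mL tubes at 3,220 g (5 minutes, 4 °C). The intact pellets then roll under their supernatant at 33 rpm at room temperature, with triplicate supernatant OD600 readings at 0, 30, 45, 60, 90 and 120 minutes. He should confirm equal totals after complete resuspension and run the experiment independently at least three times.

**3. What if both expressing strains consistently cloud the liquid more slowly?**

Both then increase resistance to dispersal. Cell binding, wall attachment and altered packing all remain candidates, so he should report an overlapping phenotype and make no claim of a common mechanism.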